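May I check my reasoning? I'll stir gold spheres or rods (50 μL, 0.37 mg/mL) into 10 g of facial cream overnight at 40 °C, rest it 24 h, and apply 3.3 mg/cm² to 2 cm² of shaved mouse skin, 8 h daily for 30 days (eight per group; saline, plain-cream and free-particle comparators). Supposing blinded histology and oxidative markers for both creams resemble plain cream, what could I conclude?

The obvious reading is that neither gold cream harms mouse skin detectably more than the base cream does. Let me work out the dose. You're adding 18.5 μg of gold to 10 g, or about 1.85 μg/g. Each application is 6.6 mg of cream, so that's roughly 12 ng of gold daily and 0.37 μg over the study.

What could undo that is poor mixing, since 50 μL is only one part in 200 and each application is a small dab. If the gold stayed in a few pockets, some mice might receive very little. But that would require the pockets to survive a whole night of stirring at 40 °C, when the cream is softened, and a small aqueous addition blends readily into an ordinary cream under those conditions. Once it cools, its viscosity keeps the particles from settling. Each mouse also gets 30 separate portions, so any remaining variation largely averages out. I can't see uneven dispersal producing a false negative here.

So your reading holds. At about 1.85 μg/g, applied for eight hours daily over 30 days, neither spheres nor rods caused detectable histological damage or oxidative changes beyond those of plain cream, within the sensitivity of eight mice per group.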